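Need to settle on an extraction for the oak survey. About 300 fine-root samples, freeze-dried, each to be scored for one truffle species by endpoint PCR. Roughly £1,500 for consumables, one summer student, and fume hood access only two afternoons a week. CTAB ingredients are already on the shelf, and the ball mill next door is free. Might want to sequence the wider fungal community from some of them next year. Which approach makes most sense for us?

I'd use CTAB with PVP, provided it passes a pilot. It usually handles tannin-rich oak roots, should cost a few hundred pounds, and gives DNA you can keep for community sequencing. Soil kits for all 300 would take most or all of your budget.

Mill about 20 mg of dry root with steel beads at 25 to 30 Hz for two minutes. Incubate in 800 µL of 2% CTAB with 2% PVP at 65 °C for 45 minutes, leaving out mercaptoethanol so this can happen on the bench. Extract with chloroform in the hood, precipitate with isopropanol, wash with 70% ethanol and dissolve in 50 µL of low-EDTA TE. At 48 tubes per hood afternoon, including a blank, that is about four weeks, so allow six with repeats.

Pilot a dozen samples first, including a known positive, testing neat and 1:10 DNA with 0.4 µg/µL BSA. Put a few through a soil kit with inhibitor removal too, since CTAB can fail on phenolic-rich roots even with PVP. Choose by amplification, as extracts with poor absorbance ratios may still work for endpoint PCR. Run a general fungal ITS PCR alongside the truffle assay so that failed reactions aren't scored as absences, and sequence a few positives.

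If some extracts stay inhibited, use cleanup columns on just those. If only the kit works, get bulk quotes before starting. If hood time falls through, a plant kit in 96-well format is the best substitute, provided you have a suitable centrifuge. Quick alkaline extraction is cheaper, but better suited to single root tips and immediate screening.

For next year, freeze an untouched aliquot of each extract, blanks included, and keep spare root powder dry.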